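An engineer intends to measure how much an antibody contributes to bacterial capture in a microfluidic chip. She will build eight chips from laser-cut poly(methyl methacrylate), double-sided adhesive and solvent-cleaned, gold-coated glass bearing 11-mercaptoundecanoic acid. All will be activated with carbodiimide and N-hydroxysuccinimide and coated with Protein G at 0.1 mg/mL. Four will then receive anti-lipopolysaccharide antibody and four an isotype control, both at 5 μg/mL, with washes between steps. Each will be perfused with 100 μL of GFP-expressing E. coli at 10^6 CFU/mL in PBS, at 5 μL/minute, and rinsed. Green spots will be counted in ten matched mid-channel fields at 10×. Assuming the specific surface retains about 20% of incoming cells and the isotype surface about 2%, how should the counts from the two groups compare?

Following the cells from the syringe, each chip receives about 100,000 over 20 minutes. Some may settle or stick in the tubing, but that loss should be similar in both groups and cancel in the ratio. On your assumptions, about 20,000 stay on the specific surface and 2,000 on the isotype surface, and the rest go to waste.

Retained cells must then become spots. Gold quenches fluorophores within roughly tens of nanometres, but most GFP in a bacterium sits hundreds of nanometres away, so the cells should remain visible on both surfaces.

Spots could also come from autofluorescent dust, adhesive or laser-cutting debris, which would inflate the lower count proportionally more. As a rough illustration, a 100 mm² floor and 0.65 mm² fields would give 130 and 13 cells per field. You would need about 16 false spots per field to halve that ratio. That much bright, bacterium-sized debris is unlikely on cleaned, rinsed gold viewed mid-channel, away from the cut edges, and an image before perfusion would reveal it.

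You should see about ten times as many spots on the anti-lipopolysaccharide chips. The difference corresponds to about 18% of incoming cells, so roughly 90% of capture on that surface is attributable to the antibody's specificity.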